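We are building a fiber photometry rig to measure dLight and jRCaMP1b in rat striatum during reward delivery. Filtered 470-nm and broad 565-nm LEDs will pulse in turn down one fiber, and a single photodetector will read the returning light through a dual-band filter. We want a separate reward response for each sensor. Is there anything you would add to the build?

I would add an inexpensive 450-nm longpass after the 565-nm LED. Such LEDs can have a violet peak around 425 nm that escapes the excitation filter. Its practical importance is unproven, but your detector would count any dLight fluorescence it excited as red signal.

Record a dLight-only rat and a matched sensor-free rat under both LEDs. Subtract the blank and scale the 565-nm remainder to your experimental dLight brightness. A substantial remainder calls for comparing longpass in and out, where a drop exceeding transmission loss reveals leakage. If it is trivial beside jRCaMP1b, use the red readings as recorded.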